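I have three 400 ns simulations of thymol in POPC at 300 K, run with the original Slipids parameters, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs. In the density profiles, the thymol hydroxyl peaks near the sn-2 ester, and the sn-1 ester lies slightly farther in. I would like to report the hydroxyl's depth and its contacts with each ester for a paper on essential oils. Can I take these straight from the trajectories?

Profiles like these come from binning atomic positions along the membrane normal, so the ester peaks reflect the backbone conformations that the lipid parameters favor. That becomes a concern with the 2020 Slipids update, which brings the POPC esters level and degrades upper sn-1 order. You used the original parameters, and your sn-1 ester lies deeper as expected, so go ahead with the ordinary analysis.

Discard the period during which thymol is still settling, and center the bilayer in every frame. Calculate the hydroxyl oxygen's distance from the midplane, then subtract the mean distance of each ester in the same leaflet. A negative value means that the hydroxyl is deeper.

Count hydrogen bonds to each carbonyl separately under one stated definition, such as a donor–acceptor distance below 0.35 nm and a hydrogen–donor–acceptor angle below 30°. Report the means and the spread across your three runs.

Name the parameter version in the paper, and present the contacts as that model's predictions. Avoid detailed claims about glycerol contacts, which it describes less well.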